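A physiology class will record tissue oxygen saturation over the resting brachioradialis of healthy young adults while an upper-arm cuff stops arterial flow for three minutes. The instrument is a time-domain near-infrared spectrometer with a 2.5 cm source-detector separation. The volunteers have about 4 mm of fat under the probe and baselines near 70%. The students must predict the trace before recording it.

**1. What fall should they predict?**

They should expect about 4 percentage points per minute, typical of this instrument type, geometry and muscle. If that persists, the minimum is 70 − 4 × 3 = 58%.

**2. Why not use oxygen consumption or continuous-wave slopes?**

Reported saturation depends on the sampled volume and algorithm. Either shortcut can overestimate this slope roughly 2.5-fold.

**3. Doesn't deeper sensing guarantee a faster fall?**

No. A bulk time-domain fit still includes skin and fat. Evidence covers few devices, so students should check their own first-minute slopes.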